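A cleanup biases a measurement whenever the things it removes differ from those it spares. I've been reading about bacteria on seedling roots, where rinsing before a colony count dislodges much of the growth of clumping strains. The count then partly reflects resistance to rinsing, so equal counts needn't mean equal colonization.

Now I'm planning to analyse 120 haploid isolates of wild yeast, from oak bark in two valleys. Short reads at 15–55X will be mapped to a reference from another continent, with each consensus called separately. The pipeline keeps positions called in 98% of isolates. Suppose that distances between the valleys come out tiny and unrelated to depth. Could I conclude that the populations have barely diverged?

Like the colony count, that distance describes survivors, and it will mislead if survival depends on the trait measured. The 98% rule does the rinsing, and divergent sequence is what holds on weakly, since its reads map poorly. The connection is only one of logic, but it predicts distances that are too small. I could be deleting the differences and then reporting their absence.

So I couldn't conclude that yet. In fruit flies, strict completeness weakens the depth trend while throwing away most variation and keeping what resembles the reference. To see whether yeast suffers likewise, I'll raise the required call rate in stages and watch for falling per-site distances. I'll handle depth by choosing isolates: plot it against distance to a panel equally related to both valleys, keep those on the plateau, and use every site called in each pair. Isolates below the plateau will enter only depth-matched comparisons.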